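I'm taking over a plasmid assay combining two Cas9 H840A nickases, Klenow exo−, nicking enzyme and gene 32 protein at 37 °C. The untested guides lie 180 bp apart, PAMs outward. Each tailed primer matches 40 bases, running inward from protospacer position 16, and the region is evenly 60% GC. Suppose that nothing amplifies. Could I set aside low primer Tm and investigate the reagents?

Part of each primer site sits beneath a bound protein, and copies approaching such a protein can end before including that part. Cas9 apparently stops Klenow like this, so a primer with a comfortable overall Tm can fail unless its 3′ overhang alone exceeds 50 °C.

Subtracting the 16 flap bases from mine leaves 24. At 60% GC, those melt well above the threshold, and I'm using the very enzymes and temperature for which it holds. Even a shortened strand gives these primers enough to bind. I could read a blank in the usual way, keep the primer lengths, and start by checking that each guide directs nicking.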